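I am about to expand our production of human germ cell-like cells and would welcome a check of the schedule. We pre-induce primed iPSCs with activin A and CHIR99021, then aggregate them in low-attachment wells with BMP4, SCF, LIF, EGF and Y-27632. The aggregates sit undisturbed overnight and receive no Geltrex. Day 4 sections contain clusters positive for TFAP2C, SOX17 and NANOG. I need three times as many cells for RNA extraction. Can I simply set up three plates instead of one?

Yes, set up three plates on your present schedule. The first few hours after seeding become a special concern when adherent cells are induced with a Geltrex overlay and no added BMP4. Those cultures rely on signals from amnion-like neighbours. They need the matrix at about 2 hours, with ROCK inhibitor still present, because a day's delay gives cysts lacking germ cell-like cells.

Your aggregates receive BMP4 directly from the medium, so that timing requirement does not apply. You have no reason to introduce matrix or interrupt the overnight rest.

Scale by adding wells, keeping the cells per aggregate, medium volume and cytokine concentrations unchanged. Hold the pre-induction time constant, prepare one batch of medium, and mix the cell suspension between plates so that they are seeded evenly. On day 4, reserve a few aggregates from each plate for your usual stain. Divide the number of triple-positive cells by the total number of cells, since SOX17 alone would also count endoderm. If the plates agree with your earlier preparations, harvest as usual.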